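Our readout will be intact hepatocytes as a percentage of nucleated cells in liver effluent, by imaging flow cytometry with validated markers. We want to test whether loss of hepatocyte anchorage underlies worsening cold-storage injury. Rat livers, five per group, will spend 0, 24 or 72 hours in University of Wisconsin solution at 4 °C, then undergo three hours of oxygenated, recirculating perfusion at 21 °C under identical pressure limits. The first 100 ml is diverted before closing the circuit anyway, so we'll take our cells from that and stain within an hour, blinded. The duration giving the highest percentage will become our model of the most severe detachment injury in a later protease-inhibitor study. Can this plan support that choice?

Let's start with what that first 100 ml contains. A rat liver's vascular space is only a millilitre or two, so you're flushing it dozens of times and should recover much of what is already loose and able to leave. Being loose and being able to leave are different things, though, so I need to ask when each group's hepatocytes would actually emerge. They sit behind the endothelium and are wider than a sinusoid. Getting out may take sustained flow, and under a fixed pressure limit the most damaged regions may open last. You'd be sampling minutes of a three-hour process, with a delay that could depend on the injury itself.

Whether that merely narrows the differences or overturns them can't be worked out from the design; it has had to be measured experimentally. Livers stored for 72 hours tend to yield their intact hepatocytes late, and their first effluent can look much healthier than that of 24-hour livers. The share in recirculated perfusate does rise with storage time. Support for this is still thin, and the cause is unsettled.

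I wouldn't pick the inhibitor model from the first 100 ml, then. Mix the reservoir at the end of the three hours, stain those cells within an hour, and rank the durations on that. Include counting beads, because changing leukocyte release also moves the percentage, and check that the ranking agrees with aspartate aminotransferase release from the same livers.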